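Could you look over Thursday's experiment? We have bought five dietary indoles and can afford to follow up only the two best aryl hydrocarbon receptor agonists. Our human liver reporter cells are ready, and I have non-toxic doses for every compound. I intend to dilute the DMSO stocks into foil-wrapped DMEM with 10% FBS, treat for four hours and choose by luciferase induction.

Foil won't prevent DMEM itself from activating the receptor, potentially to hundreds of times the saline baseline. FBS removes anywhere from a third to nearly all of that signal, making your denominator unreliable.

Wash off the medium and run two four-hour arms, one in calcium- and magnesium-free PBS and one in undiluted adult human serum. Use triplicates with 0.1% DMSO throughout. Calculate induction as treated signal over mean vehicle signal within each arm. The winners may swap, so consult both arms before choosing. These background estimates rest on little replication; add DMEM vehicle wells to measure yours.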